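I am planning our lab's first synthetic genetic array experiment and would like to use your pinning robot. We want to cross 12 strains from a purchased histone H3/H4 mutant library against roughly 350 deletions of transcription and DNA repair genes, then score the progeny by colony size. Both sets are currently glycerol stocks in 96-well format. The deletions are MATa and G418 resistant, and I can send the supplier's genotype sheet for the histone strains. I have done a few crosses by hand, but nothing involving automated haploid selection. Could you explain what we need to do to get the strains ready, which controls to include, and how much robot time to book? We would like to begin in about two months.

Start building the query strains now, as that could take the full two months. Please send the genotype sheet: histone libraries are often MATa, and you must select for both modified histone loci.

1. Check the 12 stocks by flow cytometry beside known haploids and diploids. Histone library strains can become diploid yet still mate, giving triploids whose dead spores mimic synthetic lethality. Rebuild any diploids in a fresh haploid.
2. Cross each mutant to an SGA starter strain and dissect. You need MATalpha queries with a MATa-specific haploid reporter, can1 and lyp1 deletions, and distinct markers other than G418 resistance at both histone loci. Resequence each mutation.
3. Revive the deletions on G418 and condense them onto two 384 plates with neutral borders, since edge colonies grow larger. Quadruplicate these to 1536.
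4. Include an identically marked wild-type histone query, scattered neutral deletions such as ho, and any known interactors.
5. Pilot the wild type and one mutant by hand, checking that neither parent survives the final selection. Use glutamate in synthetic media, because ammonium sulfate weakens G418 selection.
6. Allow about three weeks per run: mating (one day), diploid selection (two), sporulation (five to seven, at 22°C), then four haploid and marker selections (two each).

Thirteen queries make 26 plates per step. Provisionally book a day for arraying and seven half days per run, ideally with an independent repeat. Photograph the plates, score them with SGAtools, and confirm the best hits by tetrad dissection, using freshly integrated alleles since library stocks may carry secondary mutations.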